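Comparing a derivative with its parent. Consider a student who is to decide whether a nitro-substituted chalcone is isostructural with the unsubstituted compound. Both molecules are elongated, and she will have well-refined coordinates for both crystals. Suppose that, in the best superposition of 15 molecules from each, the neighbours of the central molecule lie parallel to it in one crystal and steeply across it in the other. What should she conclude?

She should conclude that the packings differ, and the standard comparison is sufficient to show it.

Small clusters mislead when an apparent success is extended to the whole crystal. Fifteen very anisotropic molecules may superimpose perfectly in Mercury within a double layer, although successive layers stack differently. Similarly, a 3-D result in XPac may describe alternate molecules only. Such positive results call for both programs, a cluster of 20 or 30, and visual inspection.

In this example, the nearest neighbours already point in different directions in the best overlay. Adding more distant molecules cannot remove that disagreement. It matters that the difference can be seen, because a low matched count by itself might merely reflect unsuitable tolerances. Parallel and crossed neighbours are far from being a near miss.

The usual procedure therefore applies. The student records the atoms compared and the tolerances, notes that molecular differences were allowed, and saves a view showing the two arrangements. She then reports that the crystals are not isostructural, without enlarging the cluster.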